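S0859 is meant to reveal what sodium-bicarbonate transporters do in neurons. I've been reading that a working dose can also abolish responses at GABA-A receptors, which restrain firing. Vehicle and washout controls can't expose this. The general difficulty is that two actions reach one readout, and separating them takes an independent way of removing the target.

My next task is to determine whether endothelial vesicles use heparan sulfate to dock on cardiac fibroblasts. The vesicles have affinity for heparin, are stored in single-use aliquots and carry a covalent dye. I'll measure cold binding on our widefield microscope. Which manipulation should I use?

Adding heparin would leave me equally dependent on one reagent's selectivity. It would be my S0859, with its many other partners as possible counterparts of the GABA receptor. A buffer control wouldn't distinguish them, and I might report a docking site that really impedes docking.

Heparan sulfate can do just that to fibroblasts' own vesicles: heparin blocks them, yet digesting either surface can lift binding 2- to 2.5-fold. The mechanism is uncertain and other labs' findings vary, so I need to check my pairing.

Enzymes will be my independent route. I'll start cells on heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, digest vesicles separately, and confirm loss against mocks. A digested trial well will set my exposure, with linear headroom to five times control.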